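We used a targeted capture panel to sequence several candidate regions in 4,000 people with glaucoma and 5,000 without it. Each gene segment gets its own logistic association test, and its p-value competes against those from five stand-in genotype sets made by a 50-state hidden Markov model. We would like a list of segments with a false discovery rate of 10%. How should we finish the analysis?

Capture panels read neighboring variants that are inherited together, so a segment with no effect can differ between cases and controls by accompanying a causal allele. Your stand-ins, or knockoffs, must mimic that borrowed association. Hidden Markov versions may fall short, and with segments tested separately, the error rate can exceed the target for common as well as rare alleles.

Build five joint sets by sequential regression instead. Group variants in tight linkage, predict each dosage from correlated neighbors in other groups and their earlier knockoffs, and add reshuffled residuals.

Apply one logistic test, including ancestry components, to all six versions of each segment. Its lead is the best −log10(p) minus the median of the remainder. Find the lowest cutoff at which leads reaching it satisfy (1 + knockoff wins)/(5 × max(1, real wins)) ≤ 0.10, and retain those real winners.

Calibration is not assured for your design, so check this generator with this test. Simulate hundreds of disease outcomes from chosen causal alleles, matching your case fraction. Claim 10% only if the noncausal share of selections averages no more than that, with empty lists scored as zero.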